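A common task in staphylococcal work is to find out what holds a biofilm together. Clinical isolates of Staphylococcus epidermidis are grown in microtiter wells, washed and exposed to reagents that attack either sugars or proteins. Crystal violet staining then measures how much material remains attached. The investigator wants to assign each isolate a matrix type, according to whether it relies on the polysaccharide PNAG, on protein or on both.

The customary pairing of periodate and proteinase K can give the wrong assignment. Some PNAG-dependent biofilms withstand periodate, even while a positive control detaches. If they also depend on protein, they appear to be protein-only.

Test for PNAG directly with dispersin B, which cleaves it. Apply 200 µl at 20 µg/ml in Tris or water to washed wells for 30 minutes at 30°C. In parallel wells, use proteinase K at 100 µg/ml in 20 mM Tris, 100 mM NaCl, pH 7.5, for two hours at 37°C. Rinse, stain and compare with matched enzyme-free wells, which must stain well above background. Removal by dispersin B beyond replicate variation establishes PNAG dependence. Removal by each enzyme, even if partial, indicates a mixed matrix.

Laboratories differ in their experience of periodate resistance, and some find none. Before adopting periodate, therefore, compare it with dispersin B on your own isolates, each against its own buffer. Keep periodate for strains that both reagents detach under your conditions, and use the enzyme for the rest.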